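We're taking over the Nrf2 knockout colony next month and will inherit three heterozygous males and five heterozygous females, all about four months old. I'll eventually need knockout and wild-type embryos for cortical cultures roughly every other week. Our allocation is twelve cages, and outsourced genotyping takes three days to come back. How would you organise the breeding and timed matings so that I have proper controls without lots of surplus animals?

I'd use het by het timed matings and culture each embryo separately, which gives you littermate controls. Plate each cortex at E15.5 to E16.5 and send off tail tissue that day. Genotypes will arrive by DIV3, before most experiments start.

Your five females are too few to harvest and are getting older, so breed them on arrival as two trios and a pair, separating pregnant females as your housing rules require. Allow about three months before regular harvests. From their offspring, set up two knockout by wild-type pairs. The knockouts are fertile and every pup will be het, so your future dams need no genotyping.

Once established, use two cages for those pairs, three for het studs, four for young females, one for plugged females and two for weaning. Every fortnight, put two or three females in oestrus with studs overnight and check plugs. A gain of about 2 g or more by E10.5 usually means pregnancy, and the rest can be reused.

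Eight embryos average two knockouts and two wild types, but about one litter in five lacks one genotype, so use two dams for key experiments. Het embryos are handy for optimisation.

If you need large pooled cultures, separate knockout and wild-type matings waste fewer embryos. You lose littermate matching, so draw those parents from het crosses to limit drift.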